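Read too quickly, a gel can exaggerate how often DNA copying restarts beyond damage. Restarted copies resist certain cutting enzymes and stay full length. But copies of the opposite strand can also survive, for reasons nobody knows, and join the same band. Equal length, in any field, can conceal different histories.

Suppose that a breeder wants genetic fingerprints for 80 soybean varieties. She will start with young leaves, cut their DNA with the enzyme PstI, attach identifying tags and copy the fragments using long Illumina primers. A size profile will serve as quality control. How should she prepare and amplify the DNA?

Her profile, like that gel, says nothing about origins. She might dismiss a short peak as primers copying each other, and overlook a source in the leaf. In common bean, a dominant product of about 90 base pairs probably arises when primers stick imperfectly to mitochondrial DNA.

Soybean needs its own check, comparing total, mitochondrial, chloroplast and nuclear DNA with water and unrelated lambda DNA. If only the first two give the peak, she should try the bean remedy. That means dissolving organelles with 0.5% Triton X-100 detergent, extracting nuclei spun down at 200 g for 10 minutes, and cycling between just 95°C and 72°C to discourage loose matches.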